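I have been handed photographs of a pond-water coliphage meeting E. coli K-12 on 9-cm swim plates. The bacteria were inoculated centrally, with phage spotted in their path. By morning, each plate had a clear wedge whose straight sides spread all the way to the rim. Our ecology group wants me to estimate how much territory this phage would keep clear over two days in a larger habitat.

I could extend those sides with a ruler, but that would probably overstate the clearing. Dead cells consume no attractant, so the wedge holds a supply that draws both flanks inward. They can rejoin, leaving just a narrow infection riding the front. At migration speeds of several millimeters per hour, I should allow a day or more and something like 15 cm. These dishes end too soon.

What I need most is room. After passaging leading-edge cells until their speed stabilizes, I will inoculate near the corner of a 24-cm plate of 0.2–0.3% agar, spot phage 2 cm ahead, and cover with mineral oil against drying. I will try several doses, since phages differ in how many particles they need.

I will photograph for 48 hours and subtract consecutive frames to separate the advancing edge from later lysis. Then I will plot gap width at that edge. Only when width plateaus and the infection matches the front's speed will I call it steady. Closure is untested for this isolate, so my area estimate must wait for those images.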